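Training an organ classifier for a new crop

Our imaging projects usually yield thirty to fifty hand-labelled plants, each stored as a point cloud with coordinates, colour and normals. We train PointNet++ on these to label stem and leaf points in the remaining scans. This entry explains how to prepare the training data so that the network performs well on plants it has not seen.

1. Scale plants to unit height and compute normals now, so that they describe the undisturbed surface.
2. At every training load, add independent Gaussian noise of standard deviation σ to each coordinate. Leave colours, normals, labels and evaluation clouds alone. Disable clipping, which would silently cap the noise.
3. Try σ = 0, 0.02, 0.04, 0.08 and 0.12, even if organs become unrecognisable. Jitter matched to scanner error may do almost nothing, whereas 4-11% of plant height can add roughly 15 points of stem F1, probably by preventing memorisation of positions.
4. Compare validation stem F1 over several seeds, because class averages dilute the effect. Extend upwards while it rises, then choose within the plateau. Treat two or three points as a tie.
5. Check that held-out loss no longer climbs, and confirm on untouched plants. The evidence is narrow, and gains may shrink with early stopping, more data or other augmentations.
6. Keep small values in the search if you use coordinates alone or recompute normals after jittering, since heavy noise may then do harm.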